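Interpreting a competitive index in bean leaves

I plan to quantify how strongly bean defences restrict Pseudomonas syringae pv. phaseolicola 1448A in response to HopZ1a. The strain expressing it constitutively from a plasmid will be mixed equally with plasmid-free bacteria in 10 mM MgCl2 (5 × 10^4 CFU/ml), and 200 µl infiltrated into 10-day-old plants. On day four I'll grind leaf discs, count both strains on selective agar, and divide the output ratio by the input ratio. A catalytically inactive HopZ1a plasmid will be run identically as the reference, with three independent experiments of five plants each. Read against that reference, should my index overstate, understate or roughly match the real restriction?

Let's start with what the plates respond to: living bacteria that still carry their markers. Anything that selectively slows the HopZ1a strain or removes its plasmid lowers our index, whether or not the bean is involved.

So what would we see if bean ignored HopZ1a entirely? Plasmid carriage and constant protein production might still pull the index below one. But our inactive version carries the same backbone, makes essentially the same protein and should be lost at a similar rate. Both indices would fall together, and their ratio would be about one. To fool us, the catalytic activity itself would have to harm the bacteria substantially. That is unlikely, because HopZ1a depends on activation by inositol hexakisphosphate, a cofactor supplied by the host cell.

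Could something hide real restriction? Defences triggered by one strain might also hit its partner, or the partner might suppress defences for both. Either would push the index towards one, but would require many bacteria to share the same host cells or their immediate neighbours. Our 200 µl holds only about 10,000 bacteria, spread through tissue containing, very roughly, a million cells. Most founders therefore grow as separate microcolonies under their own local defence response. Interference would matter at much higher doses, but should be small here.

We should therefore expect the index to roughly match the real restriction. We divide the active construct's index by the inactive construct's index and take the reciprocal as the fold restriction attributable to HopZ1a activity over four days.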